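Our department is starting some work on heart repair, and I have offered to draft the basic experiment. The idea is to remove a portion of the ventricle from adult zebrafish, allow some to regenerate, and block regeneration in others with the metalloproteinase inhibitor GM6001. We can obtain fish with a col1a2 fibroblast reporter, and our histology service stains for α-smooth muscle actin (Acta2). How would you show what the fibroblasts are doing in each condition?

Build the experiment around the reporter and two kinds of activation transcript. After this operation, adult zebrafish fibroblasts respond with no detectable induction of Acta2. Under GM6001, non-vascular Acta2-positive cells increase by day seven, yet they are reporter-negative. Staining alone would therefore hide the normal response and invite you to assign the inhibitor's effect to fibroblasts.

Include uninjured fish, and count reporter-positive cells in comparable ventricular regions three and seven days after surgery. Also measure postnb and fn1a/b, which encode periostin and fibronectin, in the combined population of fibroblasts and epicardium, the heart's surface layer. In regenerating hearts, expect more labelled cells and a strong rise in these RNAs.

Ask the service to combine Acta2, reporter and nuclear staining on a few day-seven hearts from every group. Vessel walls should stain, but leave them out when scoring roughly 650 cells per heart in the lower ventricle.

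Where the inhibitor's extra cells come from remains uncertain. Describe them as Acta2-positive and reporter-negative, and draw your fibroblast conclusions from the reporter counts and activation genes.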